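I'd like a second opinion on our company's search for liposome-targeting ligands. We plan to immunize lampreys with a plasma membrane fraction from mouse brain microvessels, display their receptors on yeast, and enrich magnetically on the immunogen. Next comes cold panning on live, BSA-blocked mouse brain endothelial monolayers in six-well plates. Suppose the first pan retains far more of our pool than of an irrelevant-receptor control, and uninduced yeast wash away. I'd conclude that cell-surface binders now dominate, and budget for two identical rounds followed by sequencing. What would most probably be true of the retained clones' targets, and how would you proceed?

What do the controls establish? They show that retention needs a displayed receptor and depends on its specificity. That makes ordinary yeast stickiness unlikely. Do they show that the target is on a cell? No. Anything exposed in the well could hold the yeast.

So what else is in there? There is plastic and BSA, but neither was the immunogen, so I rank them low. There is also the matrix that endothelial cells secrete. Yeast can reach it between cells, especially if cold incubation and washing make the cells retract.

Would this library contain matrix binders? I think so. Brain microvessels are wrapped in basement membrane, which is hard to remove from a membrane fraction. The lampreys would see it, and magnetic enrichment on the same material would keep those clones. Matrix is abundant and firmly anchored. A yeast cell with thousands of receptors should grip it well.

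Could true surface binders be missed meanwhile? Yes. Their targets may be sparse, and cultured brain endothelium loses some of its native proteins. Lamprey receptors also often recognise glycans, but these occur on both cells and matrix, so that does not reassure me. Two identical rounds would reward the same bias, and sequences would not reveal it.

My expectation is that many retained clones, probably most, recognise extracellular matrix, with surface binders in the minority. I am fairly sure of the risk and less sure of the proportion.

I would therefore change the next rounds. First, deplete the pool on decellularised matrix from the same cultures before each pan, carrying the unbound yeast onto intact monolayers. Second, image individual clones as soluble receptors on live cells and on bare matrix. I would spend the sequencing budget on those that outline the cells.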